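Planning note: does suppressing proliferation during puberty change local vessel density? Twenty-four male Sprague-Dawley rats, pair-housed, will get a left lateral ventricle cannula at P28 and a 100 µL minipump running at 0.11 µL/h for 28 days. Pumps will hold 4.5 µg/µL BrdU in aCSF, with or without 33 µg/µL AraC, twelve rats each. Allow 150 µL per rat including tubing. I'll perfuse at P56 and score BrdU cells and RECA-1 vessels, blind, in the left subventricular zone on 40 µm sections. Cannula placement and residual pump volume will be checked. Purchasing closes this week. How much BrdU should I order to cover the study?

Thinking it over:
Both groups get BrdU, so I need 24 fills of 150 µL, which is 3.6 mL. At 4.5 µg/µL that comes to 16.2 mg. Each pump delivers about 74 µL over 28 days, so the reservoir lasts, and my allowance already covers tubing. Before ordering, I should consider whether anything would force a different concentration or more animals.

BrdU is more than a label, because cells that incorporate enough of it can slow down or differentiate. My controls will receive about 12 µg a day, right beside the tissue I am scoring, and that could narrow the gap between groups. However, it is continuously diluted and cleared by cerebrospinal fluid, both groups get the same dose, and AraC at about 87 µg a day should be a much stronger block. The counts will show whether the groups separated. I can describe the result as AraC against BrdU-infused controls without adding an arm.

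AraC will also reach dividing endothelial cells, so a fall in vessel density need not be secondary to losing neural progenitors. That would matter if I were claiming a signal from one to the other. My question is whether suppressing local proliferation changes density, and an endothelial contribution falls within it. The cannula itself will provoke scarring and some vascular response in the left hemisphere, but equally implanted controls account for that, and I am already checking placement in these growing animals.

The solution is about 15 mM, which should dissolve in aCSF with gentle warming and stay dissolved at body temperature. Acid treatment for BrdU detection can weaken RECA-1 staining, but I need no colocalisation, so the two stains can occupy neighbouring sections without affecting the purchase.

I'll order 50 mg of BrdU, or the nearest larger pack, and keep the design as written. That is enough to make the entire batch three times, and I'm very sure it covers weighing losses, filtration and a few replacement pumps.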